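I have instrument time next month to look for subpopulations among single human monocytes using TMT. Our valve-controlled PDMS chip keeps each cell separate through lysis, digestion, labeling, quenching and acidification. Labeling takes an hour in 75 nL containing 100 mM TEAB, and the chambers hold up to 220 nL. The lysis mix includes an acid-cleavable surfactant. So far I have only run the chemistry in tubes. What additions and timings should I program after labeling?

Your reporter intensities will come from peptides that are tagged separately and then driven through narrow channels into one pool, so anything that disturbs flow can distort a cell's signal. The tube routine of hydroxylamine followed by formic acid can do that in PDMS, where it may produce gas pockets and darkened channels. Program a Tris quench instead. Although bicarbonate seems a likely source of gas, you can keep TEAB once the quencher is changed.

Set the first addition to 25 nL of 200 mM Tris, pH 8, which yields 50 mM. Follow it with 60 minutes of shaking, as a 15-minute timer could expire before the liquids have mixed.

Set the second addition to 100 nL of 10% formic acid, followed by 55 minutes at 40 °C to cleave the surfactant. You will finish with 200 nL at 5% acid, ready for pooling and C18 cleanup.

No safe hydroxylamine threshold has been established, and experience is confined to a single platform. Run your program once on an empty chip, imaging after every addition to confirm that nothing bubbles or darkens.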